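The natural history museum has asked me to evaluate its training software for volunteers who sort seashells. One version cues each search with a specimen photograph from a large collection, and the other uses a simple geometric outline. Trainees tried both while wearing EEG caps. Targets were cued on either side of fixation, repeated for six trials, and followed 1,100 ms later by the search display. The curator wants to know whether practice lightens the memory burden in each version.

My instinct is to look for a falling late positive component (LPC) at Pz. That should suit the outlines. The photographs, though, may produce a frontocentral negative slow wave, which moves upward as it weakens. I could miss it at Pz, or tell the curator that practice makes the job harder.

I'll therefore keep the versions apart, since opposite trends could cancel. I can merge left and right targets for the midline analyses, using averaged mastoids and the 200 ms before the cue as baseline.

The decision that matters most comes next. Ignoring repetition number, I'll draw Fz, Cz and Pz individually and map 475–700 ms for each version. A centroparietal positivity gets ordinary LPC scoring. A lasting frontocentral negativity gets treated as a slow wave. I need the map because sign depends on the reference.

For that negativity, I want each trainee's signed Cz average over 475–700 ms at every presentation. Positive peaks would measure the wrong thing, and rectifying would discard the sign.

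A new shell also brings novelty and familiarity effects, so I'll separately measure the N2 (Cz, 200–250 ms) and N400 (350–450 ms, at sites from the collapsed map).

I'll test repetition by ANOVA with Greenhouse–Geisser correction, pooling late presentations if trials are scarce but never the first two. If later-minus-first is positive, the negativity has diminished. Should it mirror the N400 in distribution and repetition pattern, it might be lingering familiarity.

For the memory claim, I also want better performance and declining contralateral delay activity. That is contralateral minus ipsilateral at PO7/8 and P7/8 over 300–1000 ms, omitting 200–300 ms, where the N2pc grows after first exposure. I won't count on the frontal P170, which may stay flat.

Support for all this is slim, and nobody has isolated why photographs differ. I'll let our own maps decide whether shells follow the pattern.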